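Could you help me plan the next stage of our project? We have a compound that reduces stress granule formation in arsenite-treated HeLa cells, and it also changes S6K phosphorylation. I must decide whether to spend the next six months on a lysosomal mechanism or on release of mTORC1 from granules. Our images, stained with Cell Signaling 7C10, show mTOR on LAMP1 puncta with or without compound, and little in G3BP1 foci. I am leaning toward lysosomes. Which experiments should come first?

Images like yours arise from the mTOR that a particular antibody can detect in fixed cells, which may be only one of its pools. After arsenite, 7C10 reports lysosomal mTOR and can leave granules dark. Your pictures therefore fit either mechanism, and you should look at the granule pool before choosing.

1. Add an antibody that detects mTOR in granules, such as Santa Cruz sc-1549-R, and retain 7C10 for lysosomes. This is the change on which your decision depends. Should it be unobtainable, try antibodies to several mTOR epitopes on arsenite-treated cells.

2. Prepare unstressed and stressed cultures, each with vehicle or compound. The two antibodies share a rabbit host, so use duplicate coverslips throughout, one for 7C10 plus LAMP1 and one for the granule antibody plus G3BP1. Add the other marker if species permit.

3. Run a further pair for Raptor. It normally leaves lysosomes for granules under arsenite even though 7C10 staining persists, so your present images do not demonstrate lysosomal mTORC1.

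4. Compute the ratio of signal in each marker mask to surrounding cytoplasm. Compare compound with vehicle within each antibody, and do not combine antibodies into a percentage of mTOR per compartment.

5. Verify both stains with mTOR siRNA, above all in granules. The antibody difference has only qualitative support, and off-target binding is still possible. RagA/B depletion provides an extra lysosomal control by making that stain diffuse.

6. Inspect the arsenite-only cells. With serum starvation, paraformaldehyde and Triton, expect lysosomes mostly bunched near the nucleus and granule mTOR outside them. Other conditions need their own confirmation. Granules showing Raptor alone point first to an antibody problem.

If validated mTOR and Raptor signals occupy granules and your compound disperses them, release remains a serious candidate. If Raptor also returns to lysosomes, the two mechanisms may be linked. Either outcome will still need a functional test connecting it to S6K.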